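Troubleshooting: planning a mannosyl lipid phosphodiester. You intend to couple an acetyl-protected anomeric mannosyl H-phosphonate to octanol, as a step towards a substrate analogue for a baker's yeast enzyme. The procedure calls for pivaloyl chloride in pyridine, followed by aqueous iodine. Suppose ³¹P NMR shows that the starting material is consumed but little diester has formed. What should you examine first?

Examine the crude mixture, before extraction, by ¹H NMR or mass spectrometry for an N-glycosyl pyridinium salt. Its cation has no phosphorus, so ³¹P NMR will miss it.

This salt, in which the solvent is bonded to the anomeric carbon, can be a major by-product when an axial, disiloxane-protected 4-azidoarabinosyl H-phosphonate goes through the same procedure. It is not established that acetylated mannose behaves likewise.

If you find the salt, try the less nucleophilic 2,6-lutidine in both stages, borrowing the arabinose conditions. Per 0.1 mmol of H-phosphonate, use 2.4 mL of dry lutidine, 4 equivalents of octanol and 4.5 of pivaloyl chloride. Follow the coupling by ³¹P NMR for a day or two at room temperature. Oxidise for one hour at 0 °C with 1.5 equivalents of iodine in 50:1 lutidine/water. The arabinose diesters typically come out at 30–40%.

Losing the adduct need not mean gaining product. Split one batch between the two bases, finish both reactions, and measure the diester before extraction by quantitative ³¹P NMR against an internal standard. Keep whichever base gives more.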